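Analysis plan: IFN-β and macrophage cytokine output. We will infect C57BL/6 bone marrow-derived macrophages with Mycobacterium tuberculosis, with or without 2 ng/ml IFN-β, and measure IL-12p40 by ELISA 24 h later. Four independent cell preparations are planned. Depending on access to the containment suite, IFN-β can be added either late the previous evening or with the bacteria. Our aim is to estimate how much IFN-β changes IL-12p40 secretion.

Lead time will be a fixed factor, and schedules will not be pooled. IFN-β given near infection suppresses IL-12p40 and TNF-α, whereas an 8–12 h lead enhances them, so an average could conceal both effects.

We will add IFN-β 12, 8, 4, 2 and 0 h beforehand, handle any washout identically, and infect and harvest all wells together. For each preparation and lead, we will divide the treated concentration by that of matched, untreated infected wells. Effect sizes, and the lead at which this ratio crosses one, will be estimated across preparations.

We predict ratios below one at 0–2 h and above one at 8–12 h. We will claim reversal only if simultaneous addition suppresses IL-12p40 within the same experiment.

TNF-α, IL-1β and IL-10 will be measured alongside. IL-10 should rise under both schedules, so it cannot predict the direction of IL-12p40. Conclusions about endogenous interferon would require a separate receptor-knockout comparison. Because evidence for the reversal is limited, our conclusions will cover only this dose, strain and cell type.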